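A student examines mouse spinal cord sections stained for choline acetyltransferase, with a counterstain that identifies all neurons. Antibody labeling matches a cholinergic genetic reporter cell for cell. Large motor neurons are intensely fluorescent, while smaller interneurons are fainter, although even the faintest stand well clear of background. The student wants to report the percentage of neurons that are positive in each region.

The requested result is a count of positive cells, and the faintest are readily detected. Brightness needs confirmation with an independent antibody when it is used to rank protein levels across cell types, because a specific antibody may still detect its target unequally among them. Here, unequal detection moves no cell across the threshold, and the reporter confirms which cells are positive. The ordinary procedure is therefore sound. Set the threshold from negative controls, count with standard stereological sampling, divide positive neurons by total neurons in each region, and summarize across animals.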